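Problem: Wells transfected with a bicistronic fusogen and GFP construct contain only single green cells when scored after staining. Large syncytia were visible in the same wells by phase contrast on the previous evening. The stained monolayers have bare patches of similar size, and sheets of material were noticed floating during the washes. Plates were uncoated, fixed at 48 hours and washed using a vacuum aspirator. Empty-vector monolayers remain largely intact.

The syncytia almost certainly formed and then detached, leaving the bare patches and only unfused green cells to score. Large syncytia adhere poorly and eventually die, so aspiration on uncoated plastic readily strips them off.

Coat plates with poly-D-lysine or collagen and fix earlier, at about 24 to 30 hours. Add an equal volume of warm 8% paraformaldehyde directly to the medium for 15 minutes, then wash gently by hand pipette, never draining the wells completely.

Image just before fixing. Holes already present mean the syncytia are dying, so fix sooner or halve the DNA, whereas holes appearing afterwards point to handling. If losses continue, add Hoechst and score live without washing. Don't use the current counts, but keep any images from the previous evening.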